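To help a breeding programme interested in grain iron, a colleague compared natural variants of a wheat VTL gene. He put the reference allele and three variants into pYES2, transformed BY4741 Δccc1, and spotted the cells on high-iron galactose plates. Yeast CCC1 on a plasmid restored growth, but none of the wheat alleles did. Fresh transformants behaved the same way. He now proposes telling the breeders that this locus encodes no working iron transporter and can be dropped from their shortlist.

These plates do not justify dropping the locus, because every allele was tested only in BY4741. That background can leave a plant VTL looking inactive when the same protein would improve growth in DY150, which derives from W303. His second transformation reproduced the host along with the result. Nor does the CCC1 control settle the matter, as yeast's own transporter may rescue where a weaker foreign one goes undetected.

His priority is to get DY150 Δccc1 and the matching wild type, and to rerun all four alleles. If he cannot obtain them, he can remove CCC1 from another W303 strain, provided he validates the new mutant.

Alongside the wheat constructs, the mutant should receive empty vector, Arabidopsis VIT1 and ideally a VTL already shown to rescue. The wild type should receive empty vector. He should dilute each culture in fivefold steps and spot it on two synthetic galactose plates lacking uracil, one containing 5 mM FeSO4 and one with no supplement. The run is usable when everything grows on the unsupplemented plate and iron clearly separates the empty-vector mutant from the positive controls. Weak separation calls for an iron titration.

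Each allele should then be scored by its advantage over the empty-vector mutant, even if it never approaches wild type. Those showing no advantage need gentler iron concentrations and checks that the protein is present and where it sits. Only with some detectable rescue can the assay begin to distinguish the alleles.

The basis for preferring DY150 is narrow, and wheat proteins may behave differently. Including his old transformants and their controls in the new run would let him see for himself.

Until then, the breeders should hear that the alleles did not complement in BY4741, and that the test is inconclusive because the yeast background can determine the outcome. Later rescue would support iron removal from the cytosol without demonstrating an effect on grain, and continued failure would not prove the gene inactive in wheat.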